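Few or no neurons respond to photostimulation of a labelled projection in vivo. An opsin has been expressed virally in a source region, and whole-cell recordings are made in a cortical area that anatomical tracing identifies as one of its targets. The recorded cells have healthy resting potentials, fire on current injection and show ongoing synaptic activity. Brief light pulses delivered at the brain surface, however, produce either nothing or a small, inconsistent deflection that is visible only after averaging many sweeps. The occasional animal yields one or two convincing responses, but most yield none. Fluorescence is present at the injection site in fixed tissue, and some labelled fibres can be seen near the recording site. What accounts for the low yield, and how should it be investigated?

The likeliest cause is too little opsin in the axons at the recording site. Fluorescence at the injection says little about terminals, and occasional successful animals suggest variable transduction.

The quickest test is to prepare target slices from an injected animal and patch among labelled fibres. Reliable responses implicate the in vivo conditions, whereas failure points to expression or connectivity. The candidates, in order, are these.

1. Expression is weak or misplaced. Compare injection position and axon density between successful and failed animals. Correct the coordinates, check titre and serotype, and allow six to eight weeks for long projections.
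2. Too little light arrives. Measure output at the preparation, clear blood, and try 2 to 10 ms pulses at roughly 1 to 20 mW. Blue light fades within a few hundred micrometres, so deep terminals may need an inserted fibre or ChrimsonR.
3. Recordings miss the recipients. Map evoked field potentials first, then patch the strongest region and layer, including interneurons.
4. Network state masks the input. Analyse down states separately and stabilise anaesthesia.

Check the averaged deflection with the pipette outside the cell, since it could be a light artefact. If source neurons fire reliably to light and another target responds well, the connection may really be sparse, and silicon probe recordings will survey it faster.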